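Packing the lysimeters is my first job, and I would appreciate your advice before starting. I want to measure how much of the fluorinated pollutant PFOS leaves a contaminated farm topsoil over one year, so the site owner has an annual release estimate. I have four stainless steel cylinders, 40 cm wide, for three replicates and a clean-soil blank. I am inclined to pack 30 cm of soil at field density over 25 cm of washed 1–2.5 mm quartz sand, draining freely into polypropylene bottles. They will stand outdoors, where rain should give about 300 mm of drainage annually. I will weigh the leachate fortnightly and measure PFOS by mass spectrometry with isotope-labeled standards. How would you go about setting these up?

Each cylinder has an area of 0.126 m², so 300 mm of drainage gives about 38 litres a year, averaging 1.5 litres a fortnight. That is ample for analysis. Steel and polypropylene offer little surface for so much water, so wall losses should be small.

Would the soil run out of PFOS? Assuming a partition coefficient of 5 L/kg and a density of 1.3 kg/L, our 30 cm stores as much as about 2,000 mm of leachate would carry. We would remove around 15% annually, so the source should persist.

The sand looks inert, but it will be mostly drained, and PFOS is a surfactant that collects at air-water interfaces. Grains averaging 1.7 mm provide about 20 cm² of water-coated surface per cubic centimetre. Across 25 cm, that could mean some 500 cm² of initially clean interface beneath every square centimetre of soil. PFOS would have to load it before reaching our bottles at full strength, and neither the blank nor the labeled standards would show the loss.

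I cannot get the strength of that retention from geometry. It has been measured experimentally in drained sand, where each centimetre can delay PFOS by roughly 65 mm of drainage, a thinly supported figure that could be off severalfold. On that basis our bed would need about 1,600 mm, or over five years. Even 2 cm could take 130 mm, more than two fifths of our year. Extracting any sand used would reveal how much it had held back.

I would omit the sand and pack the soil directly on fine stainless mesh over a perforated plate, keeping the replicates and sampling as proposed. At year's end, we should rinse the support with methanol and count that PFOS as released. I am fairly sure the bed would bias us low, but unsure by how much.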